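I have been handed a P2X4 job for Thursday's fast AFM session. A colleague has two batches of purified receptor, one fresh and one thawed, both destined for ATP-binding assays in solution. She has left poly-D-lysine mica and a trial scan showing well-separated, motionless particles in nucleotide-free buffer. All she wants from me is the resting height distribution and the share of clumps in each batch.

Does the coating matter here? It would if I were watching ATP change the receptor's shape, since firmly stuck P2X4 can respond late or seem unresponsive. But she wants resting sizes, and nothing has to react on the mica. Immobility helps me, so I will keep the poly-D-lysine.

I will deposit both batches at equal concentration for equal times and scan several fields with the same gentle force. Then I will measure heights above the local background, apply one size cutoff for clumps, and send her the histograms and clump fractions.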